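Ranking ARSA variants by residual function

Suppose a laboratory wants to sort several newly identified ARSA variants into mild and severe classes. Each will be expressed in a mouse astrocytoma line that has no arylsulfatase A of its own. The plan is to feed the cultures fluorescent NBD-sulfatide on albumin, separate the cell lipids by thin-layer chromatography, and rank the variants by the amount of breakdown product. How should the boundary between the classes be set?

Any boundary depends on detecting weak activity, and albumin supplies little substrate. FuGENE HD gives these deficient cells three to four times as much cell-associated label. For each 35 mm dish, dissolve 5 nmol NBD-sulfatide in 1.5 µL methanol, combine with 1.5 µL FuGENE HD, and add to the medium. Load for 6 hours, wash, and chase for 18 hours. Human fibroblasts show much stronger product signals in the medium, so cell extracts alone could understate activity here too. Classify the variants by galactosylceramide in medium and cells together, relative to wild-type and deficient controls.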